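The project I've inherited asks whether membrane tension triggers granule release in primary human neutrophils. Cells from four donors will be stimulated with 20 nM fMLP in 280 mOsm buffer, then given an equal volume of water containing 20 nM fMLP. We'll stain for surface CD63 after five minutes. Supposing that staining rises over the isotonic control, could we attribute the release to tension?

The obvious worry, diluting the attractant, doesn't apply because the water contains just as much. What bothers me is that the middle link of our causal chain is assumed. A treatment can change several things while the cell holds the intended one steady, leaving another to produce the response. Salt concentration will certainly fall here, but tension may not budge, and I could credit it wrongly.

Stimulated HL-60 cells can keep both tether force and polarity at 140 mOsm, although 70 mOsm raises the first and destroys the second. The explanation is uncertain and results differ among labs, so for primary cells this is something to check.

I'll titrate from 140 to 70 mOsm, measuring tethers in the same cells before and five minutes after, and use the smallest dilution that dependably raises force. As strong shocks have other effects, I'll also seek the CD63 response with a 40% radial substrate stretch, against cells plated on pre-stretched substrate, verifying tension there too.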